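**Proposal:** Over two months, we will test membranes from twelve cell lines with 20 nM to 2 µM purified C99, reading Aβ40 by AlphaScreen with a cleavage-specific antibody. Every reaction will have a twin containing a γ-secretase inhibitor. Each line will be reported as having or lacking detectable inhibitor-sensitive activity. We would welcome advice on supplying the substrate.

**Review:** A schedule this long suggests a stored reagent, and stored proteins can keep rearranging, so I considered whether that could change your conclusions. C99 held at −80°C, especially past a week, can make the bottom of a titration ragged or stepped, probably because aggregated Aβ bridges the beads. Anyone seeking Km should therefore use it freshly purified and confirm that reactions dilute proportionally.

To mislead, however, the effect needs a conclusion that rests on the size of those weak signals. Yours is a yes or no. Aggregation may well exaggerate Aβ that was made, but it cannot create an inhibitor-sensitive product where nothing was cleaved. Frozen substrate also remains readily cleaved at your upper concentrations.

Make one batch, freeze it in aliquots, and score each line against its inhibited twins.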